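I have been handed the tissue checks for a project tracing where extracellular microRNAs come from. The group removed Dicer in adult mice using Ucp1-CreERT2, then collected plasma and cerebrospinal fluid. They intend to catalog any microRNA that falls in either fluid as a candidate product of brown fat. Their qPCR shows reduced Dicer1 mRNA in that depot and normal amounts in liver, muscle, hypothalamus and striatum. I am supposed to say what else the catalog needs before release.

The cerebrospinal fluid is what catches my attention. Much of it is made by the choroid plexus, and Ucp1-CreERT2 can recombine in a small fraction of the cells there. Normal hypothalamus and striatum do not clear that structure. The evidence is sparse and qualitative, with no demonstration of target loss or altered function, so I need to check our own animals.

Could I just add whole brain to the plate? Losing a share f of a transcript delays the signal by −log2(1 − f) cycles. Even a 2% share gives only 0.03 cycles, which I could never resolve. Guessing at more organs would leave other small structures untested, too. I need to see where Cre has acted before I dissect.

I will start by crossing our actual driver stock to Rosa26-tdTomato, copying the project's age, dosing and room temperature. I will need mice without Cre to judge autofluorescence and undosed carriers to judge leak. Next I will scan the organs widely under the fluorescence stereomicroscope and section them to identify red cells, taking care to preserve the plexus inside the ventricles.

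Since tdTomato may switch on where Dicer1 stays intact, I will collect each labeled site separately from our knockouts and run PCR for the recombined allele. For any cold-housed cohort, I will also measure Dicer1 in white fat, remembering that cells which turn on Ucp1 after tamoxifen has cleared should escape deletion.

Then I must ask whether an extra site could explain the microRNA changes. Dicer works in nearly all cells, so confirmed plexus deletion would call for a second driver or local deletion in the fat pad.

For now, the catalog will list the tissues tested and state that this line can show reporter recombination in a few choroid plexus cells, a site we have yet to examine.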